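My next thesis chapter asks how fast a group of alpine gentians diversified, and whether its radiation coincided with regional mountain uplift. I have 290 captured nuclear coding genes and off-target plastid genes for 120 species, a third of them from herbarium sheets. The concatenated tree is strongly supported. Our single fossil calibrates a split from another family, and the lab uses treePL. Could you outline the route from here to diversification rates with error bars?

The usual route is to calculate rates across dated bootstrap trees, but those error bars omit everything decided during assembly, alignment and filtering. These choices can dominate the uncertainty. Crown age is approximately the calibration age multiplied by the ratio of crown depth to calibrated node depth, both in substitutions per site. Your distant outgroups and patchy herbarium samples can change that ratio while leaving relationships intact. If the crown becomes half again as old, its average diversification rate drops by a third.

Spend most of your effort on the first three steps.

1. Make at least two defensible alignments of identical loci and samples, one of them codon-aware. If these data were dated before, recreate that pipeline too.
2. From each, make matrices requiring 15%, 50% and 80% of genes per species, adapting the cutoffs to your recovery. Preserve the species that define the crown and fossil nodes.
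3. Estimate new branch lengths, cross-validate smoothing and date bootstrap trees for each matrix, leaving the calibration untouched.
4. Date the plastid genes on their own. Be wary of any slow, patchy mitochondrial genes you add.
5. Wherever intervals are disjoint, compare the depth ratios and examine outgroup alignments and long terminal branches. Alter one processing step per run, and repeat with the species common to both matrices, since filtering changes sampling too.
6. Pick a preferred version on data quality. Try other calibration ages and clock models on it and on the two extremes.
7. List all ages with their intervals, and present their span as a sensitivity range. It is not a 95% interval.

Now estimate diversification for every defensible version, updating the sampling fraction for dropped species. Claim a match with uplift only if it survives throughout. Such shifts have been examined in few groups, so your own runs must establish their size and direction.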